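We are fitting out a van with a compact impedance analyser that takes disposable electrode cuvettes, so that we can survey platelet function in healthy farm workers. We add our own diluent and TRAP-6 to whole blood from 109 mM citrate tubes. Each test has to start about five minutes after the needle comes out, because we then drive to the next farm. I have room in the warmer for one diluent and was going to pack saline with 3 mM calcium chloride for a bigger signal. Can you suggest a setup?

Calcium's benefit in citrated blood depends on the sample having rested. At five minutes, expect about 30% less TRAP aggregation with it than at half an hour, while plain saline has already reached its full response and probably gives the bigger signal.

Pack 154 mM NaCl without calcium, dilute 1:1, and keep the delay constant. Reserve the calcium solution for blood aged 30–120 minutes.

The evidence is slim and may not cover your analyser. Before departure, run several people's blood in both diluents at five and 30 minutes, and calculate each time's mean paired difference and confidence interval.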